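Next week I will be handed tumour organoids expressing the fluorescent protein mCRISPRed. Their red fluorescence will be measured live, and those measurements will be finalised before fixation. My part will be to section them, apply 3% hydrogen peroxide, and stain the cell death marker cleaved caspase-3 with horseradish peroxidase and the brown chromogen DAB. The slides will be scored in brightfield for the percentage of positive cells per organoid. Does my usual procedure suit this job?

Seeing mCRISPRed and peroxide in one protocol makes me look at the order of events. As a purified protein in buffer, mCRISPRed loses roughly half its fluorescence in 0.3% peroxide and about nine tenths in 3%. That would concern me if I had to find red cells on these slides after blocking.

Here, though, all the fluorescence data will be complete before the organoids are even fixed. My score comes from brown product seen in transmitted light, and I do not need the reporter to decide which cells to count. Whatever the peroxide does to it, neither result changes.

The block also has a useful job, since any peroxidase activity in the cells could produce brown deposit that I would mistake for the death marker. I will apply it for the normal time, wash, add the antibodies, and develop all slides equally, with my customary staining controls. Then I will counterstain the nuclei and divide positive cells by total cells in each organoid. I am going ahead with the usual procedure.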